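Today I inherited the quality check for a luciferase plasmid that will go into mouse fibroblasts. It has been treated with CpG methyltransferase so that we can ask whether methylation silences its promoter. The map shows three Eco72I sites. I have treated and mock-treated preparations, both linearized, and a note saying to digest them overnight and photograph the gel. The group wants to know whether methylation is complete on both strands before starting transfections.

What would a surviving site actually tell me? It might have two methyl groups, but it might have one. With Eco72I at 1.8 units per pmol of single-site duplex for 16 hours at 37 °C, bare sites are all cut, doubly methylated sites resist, and something like half of hemimethylated sites are cut, whichever strand is marked. So I cannot assign those intermediates wholly to either band. I also cannot argue that a methyl group beside the cut, or a small enzyme excess, will keep them intact.

The one-half figure is approximate and comes from short duplexes. It is not a relative rate that I could scale to another incubation, since unmethylated DNA has already run out by then. I need my own calibration.

First, I will order methylated and plain oligonucleotides for each site with its real flanks. Pairing them gives unmethylated, top-only, bottom-only and fully methylated controls, making twelve duplexes.

Second, I will find conditions that finish off the unmethylated controls and spare the fully methylated ones. I must count sites, so my starting dose for the plasmid is 5.4 units per pmol. The mock-treated plasmid must also digest completely.

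Third, I will measure h, the cut fraction of each hemimethylated control, on 20% polyacrylamide with 8 M urea. That includes nicks, whereas my plasmid gel shows double-strand breaks, so I will also run a native gel and use its values.

Fourth, I will digest the plasmid under matching conditions and work out each site's cut fraction, C, from the molar amounts of the fragments. Since C is about N + hH, for unmethylated fraction N and hemimethylated fraction H, incomplete methylation falls between C and C/h. I will use each site's lower h and call the bounds approximate, because a plasmid may behave differently from oligonucleotides.

Finally, MspJI should cut the treated plasmid and spare the mock, provided it has no bacterial cytosine methylation. That confirms methylation without settling both strands. The number the group needs from me is C/h, which could be about twice what the gel suggests.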